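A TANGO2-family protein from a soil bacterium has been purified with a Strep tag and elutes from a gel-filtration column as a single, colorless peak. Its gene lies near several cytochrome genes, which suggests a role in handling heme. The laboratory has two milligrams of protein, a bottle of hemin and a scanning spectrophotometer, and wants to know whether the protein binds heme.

Establish timing and redox conditions before titrating. Hemin is ferric, and its Soret peak with such a protein can take over four hours to emerge, so an early scan may mislead. Dithiothreitol (DTT) can hasten and enlarge the peak. Mix protein and hemin at 10 µM each, with and without 5 mM fresh DTT. Keep both mixtures dark and scan hourly for six hours. Subtract equally aged, buffer-corrected hemin-only and protein-only spectra, and titrate using the condition and time that give the best plateau near 412 nm. Evidence for the delay is limited, so measure your own protein's pace.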